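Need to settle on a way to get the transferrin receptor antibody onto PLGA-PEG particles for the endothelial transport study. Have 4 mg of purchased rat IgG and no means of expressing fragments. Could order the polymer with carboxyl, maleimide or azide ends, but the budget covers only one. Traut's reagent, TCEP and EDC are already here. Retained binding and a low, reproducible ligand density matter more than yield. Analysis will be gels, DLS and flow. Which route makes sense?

I'd buy the maleimide polymer and lightly thiolate the IgG with Traut's. EDC is harder to control, azide needs another linker, and TCEP can separate the antibody chains.

Start with 0.5 mg IgG and 10 equivalents of Traut's for an hour at pH 8 with 2 mM EDTA, aiming for one or two thiols per antibody. Desalt and mix immediately with freshly made particles at pH 7 for two hours, since both reactive groups decay. Quench with cysteine and wash.

Set density by antibody input, trying 2, 5 and 15 µg per mg of particles. Check free antibody by gel, aggregation by DLS, and binding by flow with excess free antibody as a competitor. If binding suffers, try mild hinge reduction with 2 to 3 equivalents of TCEP, using the same polymer.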